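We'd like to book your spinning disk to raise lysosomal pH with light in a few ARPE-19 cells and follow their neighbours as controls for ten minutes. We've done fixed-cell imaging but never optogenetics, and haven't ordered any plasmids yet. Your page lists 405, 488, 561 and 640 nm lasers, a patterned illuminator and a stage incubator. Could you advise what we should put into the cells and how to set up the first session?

I'd use the lysosome-targeted chloride pump lyso-NpHR3.0, tagged with mCherry, plus lysosomal pHluorin, which brightens as pH rises. Request both constructs. Avoid lyso-ArchT and lyso-pHoenix, which acidify lysosomes. Lyso-ChR2 can acidify them too while the V-ATPase is running, even though it conducts protons. NpHR is usually driven at 594 nm, but our 561 should work.

Plate on glass-bottom dishes and cotransfect 24 to 48 hours ahead, while subconfluent. Check lysosomal targeting by LAMP1 staining first. On the day, keep the dishes dark and equilibrate at 37°C with CO2.

Find moderately expressing cells with brief, dim 561 nm light, since this also drives the pump, then let them rest. Record two minutes of baseline, then illuminate three to five cells for ten minutes, imaging with dim 488 every 15 seconds. Use the lowest power that gives a clear response. We should confirm beforehand that 561 is routed through the patterned illuminator.

Look for brightening over one to three minutes. The response may differ in ARPE-19, so use this session to confirm that pH rises and stays up.

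Include unlit expressing neighbours and illuminated cells with only the tag and reporter to reveal stray activation and light damage. Finish with 20 mM ammonium chloride as a positive control. Plot background-subtracted fluorescence relative to baseline. Actual pH values will need calibration later.

Book three hours and bring four dishes. If responses are weak, try preincubating with 1 µM all-trans retinal.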